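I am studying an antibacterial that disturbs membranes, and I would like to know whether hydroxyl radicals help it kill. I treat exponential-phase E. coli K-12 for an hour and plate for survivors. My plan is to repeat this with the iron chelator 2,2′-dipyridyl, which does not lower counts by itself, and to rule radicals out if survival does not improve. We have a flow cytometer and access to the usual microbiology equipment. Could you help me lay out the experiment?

Your plan needs a measurement of radicals in the cells that receive both agents. Dipyridyl can be harmless alone yet increase the radical signal, DNA breaks and killing caused by a membrane-active compound. Failure to rescue is therefore inconclusive until you show that the signal fell.

1. Prepare solvent and compound treatments, each with 0, 250 and 500 µM dipyridyl, from at least three independent cultures.
2. In every condition, count colony-forming units (CFU) and measure the radical probe hydroxyphenyl fluorescein (HPF) by flow cytometry. Include no-dye controls for background fluorescence.
3. Calculate log reduction as log10(CFU without compound / CFU with compound), using counts from the same chelator dose.
4. Read killing alongside fluorescence. If both fall, radicals may contribute. If fluorescence returns to baseline and killing persists, they are probably not required. If fluorescence stays high or rises, the test is inconclusive. Extra killing indicates an interaction with the chelator, while unchanged killing could in principle hide protection offset by harm.
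5. Compare killing and HPF with and without oxygen, omitting the chelator. Use anaerobic starter cultures and oxygen-purged medium for the oxygen-free arm, and confirm that an obligate aerobe cannot grow there. Undiminished killing means reactive oxygen is not required, although it may contribute in air.

Do the last step even if dipyridyl protects. HPF is imperfectly specific, and most of its signal can disappear while cells go on dying.

The harmful interaction rests on narrow evidence, and dipyridyl does protect against some membrane-active agents, so let steps 1–4 show how yours behaves. If chelation lowers the signal and the anaerobic result agrees, the usual interpretation holds. If all you obtain is unchanged survival, report that radical suppression was not verified and the contribution of hydroxyl radicals remains unresolved.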